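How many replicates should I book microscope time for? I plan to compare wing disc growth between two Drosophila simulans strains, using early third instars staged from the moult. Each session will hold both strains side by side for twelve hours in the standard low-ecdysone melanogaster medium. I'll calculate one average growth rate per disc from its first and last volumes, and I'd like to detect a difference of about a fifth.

Best answer. Day-to-day variation is the obvious concern, but running both strains in every session lets you account for it. Before counting replicates, consider that you are averaging over a long culture in conditions developed for older tissue. Separated from the body's means of clearing inhibitors, an explant may grow at first and then idle. An average blends those phases, and more replicates only make the blend more precise.

Young melanogaster discs can slow in this medium, probably because of adenosine, which larvae remove with secreted enzymes. For simulans that is only a suspicion. If it holds, both of your rates will be too low, and an apparent strain difference might reflect tolerance of the dish. A power calculation based on those rates would size the wrong experiment.

Book a pilot first. For each strain, culture siblings from dissection with vehicle or adenosine deaminase at 8.3 ng/ml, made by adding 41.5 µl of a fresh 10 µg/ml dilution to 50 ml. The evidence behind that dose is qualitative, so treat it as a starting point. Measure volumes hourly, score late mitoses and include unimaged discs. Try this before insulin, and don't bother with methoprene, which reportedly does nothing useful for young melanogaster discs. If the enzyme prolongs growth, use it for both strains, keep the enzyme and serum lots constant, and calculate your replicate number from the disc-to-disc variation in that medium.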